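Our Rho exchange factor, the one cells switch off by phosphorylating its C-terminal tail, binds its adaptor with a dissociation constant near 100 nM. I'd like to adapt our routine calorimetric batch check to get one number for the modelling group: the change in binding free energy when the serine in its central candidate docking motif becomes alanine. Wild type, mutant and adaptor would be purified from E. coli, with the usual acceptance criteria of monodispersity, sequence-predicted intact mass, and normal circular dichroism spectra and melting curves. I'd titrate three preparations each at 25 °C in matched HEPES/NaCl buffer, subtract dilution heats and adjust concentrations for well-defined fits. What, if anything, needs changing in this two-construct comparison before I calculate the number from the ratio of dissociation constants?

The first concern is whether bacterial protein represents the binding state. A serine in a docking motif might act through phosphorylation, which E. coli would not normally supply, and the comparison would then miss the phosphate's contribution. However, the phosphorylation described here is on the C-terminal tail and switches the factor off, whereas the substituted serine is central. Nothing stated makes binding depend on a phosphate there, and the plan adapts an existing calorimetric check of a roughly 100 nM interaction. The predicted intact masses will establish that both constructs are unmodified, so they will be compared in the same state, free of inhibitory phosphorylation.

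Next is whether both affinities are measurable. With 10 µM protein in the cell, the wild-type concentration is about 100 times its dissociation constant, which suits fitting well. A tenfold weaker mutant remains measurable at that concentration, and a hundredfold weaker one would call for around 50 to 100 µM. The planned concentration adjustments cover this. Complete loss of detectable binding would be evident and would supply no ratio, rather than a misleading one.

The substitution could also damage the protein, but monodispersity, circular dichroism and melting curves address aggregation and substantial unfolding. An inactive fraction would show in the fitted stoichiometry, and three preparations will expose batch variation. Any subtle change in the motif's conformational preference is properly part of the mutation's effect. Nor does it matter that the motif is only a candidate, since a value near zero would still answer the question asked.

Buffer ionisation can contribute to the observed enthalpy, but the requested number comes from equilibrium constants measured under identical conditions. Matched buffer and dilution subtraction deal with background heats. If each dissociation constant varied by 20%, three preparations per construct would give a standard error near 0.1 kcal/mol, against about 0.4 kcal/mol for a twofold affinity change.

None of these concerns warrants changing the comparison. Proceed as planned and calculate ΔΔG = RT ln(Kd,mutant/Kd,wild type), with RT = 0.592 kcal/mol, so that positive values mean weaker binding. Give the modellers that value, with its uncertainty across preparations, as the effect of the substitution in the unphosphorylated protein at 25 °C in your buffer.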